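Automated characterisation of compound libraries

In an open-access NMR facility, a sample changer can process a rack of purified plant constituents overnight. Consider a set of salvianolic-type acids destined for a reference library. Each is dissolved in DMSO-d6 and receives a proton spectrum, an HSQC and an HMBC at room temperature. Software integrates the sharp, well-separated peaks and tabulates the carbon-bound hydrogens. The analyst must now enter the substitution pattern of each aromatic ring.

Treat each tabulated count as a minimum. In these acids, an aromatic or oxymethine signal can flatten into the baseline while its neighbours stay sharp, making a ring seem more substituted than it is. The room-temperature HSQC can miss the same site. Wherever the assignments fall short of the molecular formula, add a few microlitres of D2O to that tube, requeue it and recount. Inspect the spectrum yourself for new peaks, including broad ones. If signals are still missing, acquire HSQC and HMBC warm, starting near 328 K, before entering any pattern.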